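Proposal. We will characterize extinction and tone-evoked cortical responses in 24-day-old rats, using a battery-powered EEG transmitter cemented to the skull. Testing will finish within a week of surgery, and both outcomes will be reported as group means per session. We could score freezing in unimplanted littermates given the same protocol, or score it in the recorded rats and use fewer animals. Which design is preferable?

Review. Skull growth is the familiar objection to juvenile implants, but your short schedule largely answers it.

The choice turns on the second design's use of one small body both to carry the hardware and to report fear by keeping still. A burdened animal may rest in ways indistinguishable from the response, so that the score persists after the response has gone.

Even adult male mice can prop wireless headstages on the floor or wall, nose down or head tilted, probably because of the load, leaving freezing unscorable by software or eye. I suspect, without direct evidence, that young rats could too. You might then mistake rest for an age-related resistance to extinction.

I favor the littermates. You lose alignment to individual freezing bouts, which your session means do not require, and can still compare EEG during tones with baseline. If you want to save those animals, first establish that equipped rats can be scored. Film a few habituated, unconditioned ones from the side for an entire session, alongside unequipped controls. Propping, or immobility beyond daily variation, calls for lighter hardware and another pilot. Unless posture and movement come out normal, keep the separate behavioral cohort.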